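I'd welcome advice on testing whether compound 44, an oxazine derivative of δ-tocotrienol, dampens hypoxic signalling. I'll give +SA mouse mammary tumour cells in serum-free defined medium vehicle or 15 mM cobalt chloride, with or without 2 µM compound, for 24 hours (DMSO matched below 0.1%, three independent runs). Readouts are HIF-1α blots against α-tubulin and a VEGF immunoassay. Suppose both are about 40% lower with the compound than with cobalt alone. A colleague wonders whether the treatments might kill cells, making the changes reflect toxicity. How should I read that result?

Let's start with the cobalt dose, since that decides whether your colleague's worry is large or small. We normally mimic hypoxia with roughly 100–300 µM cobalt chloride, so 15 mM is 50 to 150 times higher. Serum-free medium also offers little protein to bind the metal. Some cobalt will probably precipitate with phosphate and carbonate, but we should still expect extensive cell death within 24 hours.

Could that cancel, given that both arms get cobalt? We can't rely on it. In dying cultures, a modest extra insult from compound 44 could easily produce a 40% difference, even if 2 µM is harmless alone. VEGF in the medium falls with the number of secreting cells. Tubulin corrects for loading, but short-lived HIF-1α disappears much faster than tubulin when translation fails, so both readouts could drop together without specific inhibition.

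At 15 mM, then, we can't read the result as dampened hypoxic signalling, and toxicity is the likelier explanation. Let's check whether 150 µM was intended, then titrate about 50–300 µM for a dose that induces HIF-1α while keeping viability near 90% or above. We should count live cells in all four arms and normalise VEGF to them. If the 40% drop persists with matched viability, it supports your hypothesis.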